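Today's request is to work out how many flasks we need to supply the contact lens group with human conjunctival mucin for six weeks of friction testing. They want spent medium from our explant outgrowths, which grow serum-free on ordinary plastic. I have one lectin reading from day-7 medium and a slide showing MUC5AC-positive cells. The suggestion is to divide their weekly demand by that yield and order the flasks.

I should hold the order until I know these cells replenish what they release. My single reading may reflect reserves draining away, and the slide cannot rule that out. In this medium I expect MUC5AC transcription to collapse within about two weeks, which would wreck a six-week forecast.

For the next donor, I'll save uncultured epithelium as my starting point and take explant-free outgrowths at days 7 and 14. The deciding measurements are MUC5AC mRNA, normalized to stable reference genes, and the blot signal at roughly 500 kDa and higher per microgram loaded. Bands at 100–200 kDa won't reassure me, particularly as the lens group needs intact mucin.

Alongside those, I'll assay cell extracts and medium with UEA-1, matching collection times and correcting for cell protein. I'll plot each separately, because a high released-to-stored ratio can hide a fall in both.

If the transcript and large protein disappear, I'll recommend another source. If everything holds, I can estimate flask numbers provisionally. The evidence on these cultures is thin, so I would keep sampling through week six before promising a supply.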